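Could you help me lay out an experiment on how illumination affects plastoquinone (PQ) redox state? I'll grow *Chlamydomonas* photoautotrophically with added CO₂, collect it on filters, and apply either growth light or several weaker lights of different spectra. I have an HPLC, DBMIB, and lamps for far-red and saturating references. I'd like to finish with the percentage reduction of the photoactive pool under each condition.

Plan for some samples to come out above your reduced reference. In cells like yours, 30 seconds of saturating light reduces about half of total PQ, and DBMIB makes little difference. Five minutes of weak white light favoring photosystem II takes it to roughly two-thirds. Cells grown and measured at 100 µmol photons m⁻² s⁻¹ also sit near two-thirds. The usual scaling thus gives an index that you can't simply read as a percentage of the photoactive pool.

**Set up the assay.** Use 10–15 million cells per glass-fiber filter. Under the treatment light, grind rapidly in dry ice-cold ethyl acetate. Determine plastoquinol by HPLC in one aliquot as extracted and another after complete reduction with 5 mM NaBH₄. The ratio of the first to the second is F.

**Prepare references.** F_ox comes from ten minutes of far-red light above 700 nm at 50 µmol m⁻² s⁻¹. F_red comes from 30 seconds of white light at 2,000 µmol m⁻² s⁻¹.

**Make the key comparison.** Share each replicate culture between two filters with identical handling time. Assign one to saturation and the other to your most reducing condition for its normal duration. Don't exempt a light for being dim. A consistent excess in the second filter shows that the reference doesn't bound your experiment, whatever the DBMIB control says.

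**Calculate the index.** Use 100 × (F − F_ox)/(F_red − F_ox), with no cap. The denominator is only around 0.3, which magnifies error, so a slight excess may be inconclusive.

**Write it up.** The first remedy I would try is making F the headline result. It doesn't separate photoactive from stored PQ, but it stands independently of both references. Put the index next to it, describe saturation as a calibration point, and publish values over 100 intact.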